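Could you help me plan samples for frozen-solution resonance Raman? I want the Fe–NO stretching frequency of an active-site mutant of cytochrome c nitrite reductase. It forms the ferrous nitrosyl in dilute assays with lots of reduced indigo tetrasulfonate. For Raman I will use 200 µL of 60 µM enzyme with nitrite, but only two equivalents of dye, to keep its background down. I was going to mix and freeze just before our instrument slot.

A quick freeze could give you a spectrum in which most active sites carry no NO, tempting you to assign the wrong bands. Mutants can leak NO, and your small dye supply will soon be spent replacing it. Flooding the reduced sample with NO favors rebinding and can lift occupancy two- to threefold, to nearly full. Allow about 90 minutes too, since reduction seems to depend on the proximal ligand slowly letting go.

1. Make a 20 mM stock of the NO donor DEANO (diethylamine NONOate) in oxygen-free dilute NaOH. Keep it at pH 11 or higher until use.
2. Do a trial at the same reagent ratios with 10 µM protein in a capped 1 mm cell. After adding donor, time how long absorbance takes to stop rising at 375–380 nm and falling near 410 nm. Watch the heme, because the dye also responds to turnover.
3. Set up your 200 µL in anaerobic 50 mM HEPES at pH 7, with 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced dye. Prepare two matching EPR samples.
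4. After 30 minutes, freeze one EPR sample.
5. Give each remaining sample 18 µL of stock per 200 µL. This delivers 30 equivalents and dilutes the enzyme to 55 µM.
6. Cap them for 60 minutes, adjusting to your trial's plateau, and freeze without admitting air.
7. Doubly integrate both EPR spectra against Cu-EDTA near 100 K, avoiding saturation. Aim for roughly 55 µM spins after donor. Simulate both five- and six-coordinate contributions, since a shift in their ratio would affect your assignments.
8. Collect Raman data at low power, comparing successive scans for photolysis.

The recipe has little testing across mutants, which makes the spin count worthwhile. Expect mainly five-coordinate nitrosyl, recognizable by a sharp g = 2.01 triplet and a broad feature near 2.07. Its stretching frequency may not represent a catalytic intermediate.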